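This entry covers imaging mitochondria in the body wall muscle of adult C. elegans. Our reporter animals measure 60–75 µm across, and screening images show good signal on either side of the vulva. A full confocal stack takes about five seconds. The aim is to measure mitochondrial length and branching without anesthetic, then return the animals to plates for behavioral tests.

A hasty stack can show false breaks and branches because the worm moved between slices. Adults cover about 120 µm per stack in Pluronic gel alone, and about 24 µm when lightly compressed with 40 µm spacers.

1. Add 30 µm polystyrene beads to 30% w/v Pluronic F127 at 4°C. These beads set a gap of half the body width or slightly less.
2. Place worms in 10 µL of buffer, and spread suspension around them and on the coverslip. Mount within two minutes, because warming sets the gel.
3. Press the coverslip onto a single bead layer and let it reach room temperature. This matters most, because friction against glass brings movement down to 1–2 µm.
4. Track a landmark in several worms every five seconds, because the mount has not worked equally well in all labs.
5. Release the worms with buffer within ten minutes. Brief flattening is well tolerated, but hours of it can fragment mitochondria.
6. Compare their thrashing with that of unmounted controls to confirm recovery.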